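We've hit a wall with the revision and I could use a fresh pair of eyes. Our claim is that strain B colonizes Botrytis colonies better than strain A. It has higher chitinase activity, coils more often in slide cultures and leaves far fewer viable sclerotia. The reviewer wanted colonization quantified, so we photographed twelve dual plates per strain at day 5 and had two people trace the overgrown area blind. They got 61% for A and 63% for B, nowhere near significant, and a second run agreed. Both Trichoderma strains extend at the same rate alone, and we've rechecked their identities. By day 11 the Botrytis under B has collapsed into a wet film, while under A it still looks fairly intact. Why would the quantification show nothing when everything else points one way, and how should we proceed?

Your tracing most likely misses the difference because it measures only surface spread. Trichoderma can grow more densely over the same area or, in some hosts, invade along the agar beneath the colony. Sections through the contact zone can show whether B does either.

I'd repeat the plates and sample on days 5, 8 and 11. Harvest everything within the Botrytis colony's outline, including overlying Trichoderma and the layer against the agar, so you don't lose the wet film. Plugs can miss uneven growth. Weigh and homogenize each harvest, extract a weighed portion, and measure Trichoderma and Botrytis DNA by specific absolute qPCR, with single-copy targets, standard curves and Botrytis-only controls. Compare log10 Trichoderma copies per whole colony, since its share of the DNA also rises as Botrytis declines. About six plates per strain per date is a reasonable start, with the plate as your replicate.

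Because DNA can outlast dead hyphae, also place plugs from parallel plates on a Botrytis-selective medium and score regrowth, checking first that it suppresses both Trichoderma strains. This is your quickest test of killing, and your fallback if qPCR isn't available.

More B DNA would support better colonization, although sporulation can inflate the signal. Similar amounts with less surviving Botrytis would mean that B is the more destructive antagonist, and I'd reword the claim accordingly. Either way, report the 61% and 63%, since they show that faster overgrowth doesn't explain the difference.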